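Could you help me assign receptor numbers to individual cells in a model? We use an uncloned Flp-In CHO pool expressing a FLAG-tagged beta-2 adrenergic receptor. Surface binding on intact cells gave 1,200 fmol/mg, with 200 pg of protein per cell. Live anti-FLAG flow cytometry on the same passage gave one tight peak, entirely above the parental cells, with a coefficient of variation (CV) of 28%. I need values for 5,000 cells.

The standard approach puts a narrow distribution around the bulk mean, which fails when an antibiotic-selected pool hides negative and very bright cells. Single-site integration cannot exclude that, so unmeasured pools need broad mixtures modelled too. Your staining already shows one tight positive peak, so go ahead with the narrow model.

The mean is M = 0.602 × 1,200 × 200, about 144,000 surface receptors. Draw 5,000 lognormal values using σ² = ln(1 + 0.28²) and μ = ln(M) − σ²/2, then confirm that they reproduce your mean and CV.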